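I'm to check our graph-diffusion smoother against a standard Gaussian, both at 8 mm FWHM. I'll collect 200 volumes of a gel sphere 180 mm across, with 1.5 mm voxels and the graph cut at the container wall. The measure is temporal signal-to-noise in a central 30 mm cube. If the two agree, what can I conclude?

I'm comparing methods matched on a nominal setting, so an unmatched property could be contributing to the score. That is how a pipette microscope misjudges a film's thickness: its hovering distance changes with surface charge, which enters the height reading.

For that to happen here, the kernels would have to average different numbers of voxels. In cortex they do, because cuts remove neighbours, and a constrained smoother can look more accurate just by smoothing less. But my cube lies over 60 mm from the only cut, far beyond the kernel's reach. Unobstructed diffusion is Gaussian, to a close approximation on a grid this fine.

Equal FWHM is therefore a fair match. I'll run both at 8 mm and compare the cube's median signal-to-noise directly. Agreement would mean that our code reduces noise as it should away from boundaries, and I'll report that.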